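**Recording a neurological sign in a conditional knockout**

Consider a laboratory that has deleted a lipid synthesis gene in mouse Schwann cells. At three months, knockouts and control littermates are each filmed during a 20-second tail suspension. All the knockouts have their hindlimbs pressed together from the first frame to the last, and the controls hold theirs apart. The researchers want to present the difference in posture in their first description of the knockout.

The existing recordings are sufficient. Have an observer who is unaware of genotype classify each animal against a written definition of clasping. Present the number affected out of the number tested in each group, along with representative frames and the 20-second duration.

The adequacy of a short test depends on when the sign appears. In subtle neuropathy, the legs may remain apart for the opening minute or two, so a brief observation ends too soon. An apparently normal result in a suspect group then warrants a continuous six-minute recording, with the hindlimb angle measured early and late. These knockouts, however, are already closed in the first frame. There is no negative result among them to question, and hanging them longer would impose stress merely to detect something already seen.

Closure from the outset suggests severe impairment, although posture alone does not locate the lesion. The laboratory should therefore report the clasping and proceed to its usual rotarod and nerve conduction measurements to establish whether peripheral neuropathy accounts for it.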